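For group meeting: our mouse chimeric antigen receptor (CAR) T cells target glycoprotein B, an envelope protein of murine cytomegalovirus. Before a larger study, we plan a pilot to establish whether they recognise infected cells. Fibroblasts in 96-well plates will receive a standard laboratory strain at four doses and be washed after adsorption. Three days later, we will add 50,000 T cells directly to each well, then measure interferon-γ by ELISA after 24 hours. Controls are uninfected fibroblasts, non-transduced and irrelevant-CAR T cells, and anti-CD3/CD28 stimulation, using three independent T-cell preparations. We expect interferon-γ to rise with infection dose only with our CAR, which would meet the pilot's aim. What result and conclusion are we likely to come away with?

The controls address the familiar alternatives well. Uninfected fibroblasts test for off-target recognition and tonic signalling, non-transduced and irrelevant-CAR cells test for nonspecific activation by infection, and anti-CD3/CD28 shows that each preparation can respond. A signal confined to your CAR in infected wells would therefore point to glycoprotein B. What remains is where that protein will be when the T cells arrive.

Three days is ample for it to reach the fibroblast surface. However, the virus completes a cycle in roughly a day to a day and a half, so there is also time for about two rounds of production. Low doses may catch up through spread, while high doses may destroy much of the monolayer. The dose response could therefore flatten or turn down, although that alone would not defeat the aim.

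The progeny virus matters more. The wash removes the inoculum, but the T cells are added directly to everything released since, including virions and membrane fragments bearing glycoprotein B. If roughly 10,000 fibroblasts each release a thousand particles, infectious or otherwise, the well holds ten million, or 200 per T cell. Even a tenfold lower yield leaves twenty per cell. A CAR binds native antigen without MHC presentation, so these multivalent particles could cross-link it, particularly once deposited on plastic or neighbouring cells. They could also occupy the receptor and blunt the response.

How strongly this material stimulates your CAR is unmeasured, but none of the controls separates it from infected cells. It is absent from uninfected wells, tends to increase with dose, and engages only the relevant CAR. It could thus reproduce the entire pattern you have defined as success.

You are likely to see CAR-specific interferon-γ, perhaps rising to a plateau, and be able to conclude only that the cells respond to something in infected cultures. Recognition of the infected cells themselves would be plausible but unproven.

I would run the pilot with two changes. Gently wash the monolayers and replace the medium immediately before adding T cells, and test the removed medium, cleared of cells, on T cells in parallel wells. A response to washed monolayers that clearly exceeds the response to their medium would support proceeding to the larger study.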